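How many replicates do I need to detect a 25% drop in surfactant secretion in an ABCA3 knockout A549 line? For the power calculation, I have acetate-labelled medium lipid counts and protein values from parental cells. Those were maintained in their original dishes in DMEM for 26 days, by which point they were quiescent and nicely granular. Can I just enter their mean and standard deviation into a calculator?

Normally you would use those pilot values, but yours describe declining cultures. Quiescence and granularity at that age accompany metabolic failure, and some counts may be membrane debris. Extra replicates cannot fix that.

Redo the pilot near the secretion peak, about a week after plating. Seed both lines at 3,000 cells per square centimetre, label during days 5 to 7, and divide total medium lipid counts by cell protein. Use that mean and standard deviation, keeping the same schedule afterwards. The timing is approximate, so bracket it with days 4 and 10.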